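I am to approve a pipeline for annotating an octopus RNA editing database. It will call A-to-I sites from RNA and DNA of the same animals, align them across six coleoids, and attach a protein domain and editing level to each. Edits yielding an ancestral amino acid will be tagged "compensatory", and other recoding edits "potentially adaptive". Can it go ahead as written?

Genomic variants posing as edits would be the usual concern, but matched DNA deals with those.

What bothers me is a label assigned on evidence that fits its rival equally well. When two accounts predict the same observation, seeing it can't choose between them. Adaptive editing needs two workable amino acids, and an ancestral one is likely to be workable, so it predicts restoration just as compensation does. Our users could dismiss valuable edits and pursue others that would be better off as G.

I'll change the tag to "restorative", meaning only that G was once tolerated, and assess adaptation collectively with all sites included. For each lineage, I'll infer ancestral editing without the tested species. The count of synonymous sites edited above 10%, multiplied by the recoding-to-synonymous ratio below 5%, caps the strong recoding sites that prefer A, assuming weak sites prefer A and stronger unwanted editing is purged no less efficiently. If editability has no value, the remainder prefer G and should acquire it at least at the background synonymous rate, with the capped group changing at the nonsynonymous rate. I'll simulate that total and look for a deficit.

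Since labs' coleoid results conflict, I'll try other species sets and, separately, other ancestral editing rules before publishing a summary.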